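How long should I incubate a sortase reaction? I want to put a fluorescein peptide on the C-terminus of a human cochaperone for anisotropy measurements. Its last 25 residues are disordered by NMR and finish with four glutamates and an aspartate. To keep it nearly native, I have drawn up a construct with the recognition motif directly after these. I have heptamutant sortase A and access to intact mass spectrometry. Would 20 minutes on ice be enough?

**Best answer:** Probably not, and I would change the construct first. Insert one glycine between the tail and the motif, keeping the customary glycine after the motif too. An acidic cluster just before the motif can make ligation slow and incomplete, however flexible the tail is.

With that glycine, allow about four hours at room temperature to reach roughly 90% conversion or better. If your protein degrades quickly, a ten-residue glycine-serine spacer can finish in about half an hour, at the cost of more foreign sequence.

Those estimates assume 50 µM protein, 10 µM enzyme and 10 mM triglycine at pH 6.8 with 50 mM NaCl. Dye peptide at a smaller excess may react more slowly or less completely. The evidence covers few proteins, so run a pilot with your actual peptide at its intended concentration, sampling every 30 minutes for four hours.

From deconvoluted mass peak areas, calculate product / (product + substrate + hydrolyzed protein), counting solvent adducts with their parents. Stop when product levels off, then check that the labeled cochaperone binds like the native one.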